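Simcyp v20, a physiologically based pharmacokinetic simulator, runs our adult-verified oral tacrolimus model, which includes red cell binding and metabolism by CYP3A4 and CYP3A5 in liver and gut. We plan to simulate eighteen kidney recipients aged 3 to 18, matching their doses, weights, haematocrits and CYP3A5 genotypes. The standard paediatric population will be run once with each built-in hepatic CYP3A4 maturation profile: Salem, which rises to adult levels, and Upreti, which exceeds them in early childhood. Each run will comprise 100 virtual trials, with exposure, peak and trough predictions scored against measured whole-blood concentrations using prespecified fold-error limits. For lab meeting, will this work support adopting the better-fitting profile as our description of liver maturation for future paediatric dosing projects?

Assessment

Red cell binding could easily distort whole-blood tacrolimus predictions, but your model includes it and you are matching haematocrits, so that is reasonably covered. Simulation noise is also unimportant, since 100 virtual trials should give stable averages. Those trials do not add patients, however, and your evidence still comes from eighteen children.

Their ages matter because the profiles differ most in early childhood and converge towards adulthood. Your cohort has nobody under three, and its adolescents will contribute little to the distinction. The comparison may therefore rest on a handful of younger children, whose individual variability could decide the ranking. Both profiles might well pass your fold-error limits.

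More fundamentally, consider what oral exposure measures. For a drug cleared by the liver, it is approximately proportional to the fraction absorbed multiplied by the fraction escaping gut metabolism, divided by the product of the unbound fraction and hepatic intrinsic clearance. Raising hepatic activity by half therefore lowers exposure by a third, exactly as reducing intestinal availability by a third would. If your model lets too much drug through a child's gut, the higher Upreti profile could win by cancelling that error, and the opposite error could favour Salem. Peaks and troughs help somewhat, but they also depend on absorption rate and distribution. Matching CYP3A5 genotype does not establish how much enzyme each child expresses, and adult verification does not test these paediatric assumptions. A compensating error would be unlikely to carry over to a drug with a different balance of gut and liver metabolism.

At lab meeting, I would say that this work can identify which profile predicts oral tacrolimus better within this model and population, but cannot justify adopting it as your general description of liver maturation. I am confident of that limitation, whichever wins. Run the comparison with that narrower claim, and carry both profiles into future projects until you can test them against intravenous data for a CYP3A4 substrate such as midazolam.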